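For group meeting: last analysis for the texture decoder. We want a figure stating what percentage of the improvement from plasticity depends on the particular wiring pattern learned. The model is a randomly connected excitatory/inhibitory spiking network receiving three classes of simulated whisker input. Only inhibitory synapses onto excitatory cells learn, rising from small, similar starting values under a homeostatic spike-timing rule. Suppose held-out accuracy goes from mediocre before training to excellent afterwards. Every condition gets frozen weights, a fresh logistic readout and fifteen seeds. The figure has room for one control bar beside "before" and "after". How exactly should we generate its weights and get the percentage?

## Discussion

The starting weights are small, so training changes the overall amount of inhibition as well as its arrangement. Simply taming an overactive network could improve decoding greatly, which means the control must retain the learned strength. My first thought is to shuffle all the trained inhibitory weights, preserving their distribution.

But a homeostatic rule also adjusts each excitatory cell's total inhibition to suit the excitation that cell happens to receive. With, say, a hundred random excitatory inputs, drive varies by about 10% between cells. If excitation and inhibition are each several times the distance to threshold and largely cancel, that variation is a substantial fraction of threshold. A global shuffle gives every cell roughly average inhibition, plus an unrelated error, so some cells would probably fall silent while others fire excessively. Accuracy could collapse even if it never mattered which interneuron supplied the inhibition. A shuffle could therefore overstate wiring's share. Can I supply the learned strength without reusing learned weights at all? I could take a never-trained random network and turn up its inhibition. My estimate leaves open whether it would decode well. That part comes from limited experimental evidence rather than deduction: such a network can regain nearly all the improvement, even where shuffling destroys it. Harder tasks may depend more on structure.

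So I would make that the control bar. First measure the balance before and after training, as mean inhibitory charge per spike over mean excitatory charge per spike. For conductance synapses, use mean peak conductance times decay time times driving force at rest for each. Here only inhibition onto excitatory cells changes, so the trained balance over the initial balance is just the factor by which those weights grew on average.

Draw fresh weights from the initial distribution, since sampling the learned one would repeat the shuffle. Multiply the inhibitory weights onto excitatory cells by that factor, keep the inputs, disable plasticity and fit a new readout. Confirm that rates, irregularity and correlations during stimulation resemble the trained network's, sweeping the factor if needed.

The percentage is 100 times (after minus matched) over (after minus before), bootstrapped across the fifteen seeds.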